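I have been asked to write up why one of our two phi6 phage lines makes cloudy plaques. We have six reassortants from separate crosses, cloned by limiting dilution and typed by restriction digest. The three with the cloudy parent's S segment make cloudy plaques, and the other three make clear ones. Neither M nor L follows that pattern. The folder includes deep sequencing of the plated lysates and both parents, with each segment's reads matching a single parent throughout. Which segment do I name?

I would hesitate if the digests were all I had. Limiting dilution can put several particles in one well, and a digest can overlook both the other parent's copy of a segment and any new mutations. That would call for sequencing the tested stocks and retesting purified subclones.

But these reads come from the very lysates we plated, and they show one unaltered parental version of every segment. The pattern also holds across separate crosses. I can read the table as it stands, so I will report that cloudiness maps to S.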